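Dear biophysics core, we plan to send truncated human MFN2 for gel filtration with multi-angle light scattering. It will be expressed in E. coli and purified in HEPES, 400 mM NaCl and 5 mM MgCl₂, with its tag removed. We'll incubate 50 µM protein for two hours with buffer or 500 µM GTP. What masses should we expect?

An elongated protein can elute misleadingly early, but light scattering gives mass independently of elution position.

I am more interested in the fact that you are adding a compound that the expression host also makes. When an input arrives by a second route, the blank rises toward the treated sample. Bacteria fed yeast extract show this: they make nearly as much butanediol without the intended feedstock, acetate, because the extract supplies material too.

Your second route is the bacterial cytoplasm. In those buffers MFN2 retains host nucleotide and remains mostly dimeric, so expect a main peak near 100 kDa in both samples, falsely suggesting that GTP is irrelevant.

To see assembly, prepare empty monomer. Leave magnesium out, lyse and run Ni-NTA in 1 M NaCl, and dialyze overnight in 800 mM. Bring in 150 mM KCl and 5 mM MgCl₂ only at gel filtration, and check a denatured aliquot for nucleotide by HPLC. You should then see about 50 kDa with buffer and dimers with GTP.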